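Dear student,

A filament that bends at 15 grams often ends the series for testing touch on a rat's paw. On the chin of a feeding rat, it may draw no flinch, though a stiffer one would. A stimulus borrowed from an easier test can make a responsive subject seem numb.

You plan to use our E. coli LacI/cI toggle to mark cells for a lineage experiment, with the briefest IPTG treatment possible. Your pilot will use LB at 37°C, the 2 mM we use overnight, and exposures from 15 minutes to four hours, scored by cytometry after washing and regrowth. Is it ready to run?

Your stimulus is borrowed too, from a task that allows hours. Inputs sufficient for an easy task can fall below threshold in a harder one. Your 2 mM is the paw filament, and brief exposure is the chin, so you risk accepting a needlessly long marking period.

The shortest remembered pulse depends on concentration, probably because more IPTG disables LacI sooner. In this toggle, 10 mM can cut hours to about 30 minutes, though only some cells switch. Before running, cross 2, 5, 10 and 20 mM with 15, 30 and 60 minutes, keeping four hours as a control. Check growth, wash twice, regrow for several doublings, and choose the briefest treatment that marks enough cells.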